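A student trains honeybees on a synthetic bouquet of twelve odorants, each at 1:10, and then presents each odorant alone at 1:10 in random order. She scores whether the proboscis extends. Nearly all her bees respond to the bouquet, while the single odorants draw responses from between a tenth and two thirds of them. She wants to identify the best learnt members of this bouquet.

1. What would a hasty rejection of her ranking get wrong?

It would assume that training concentrations always conceal differences. That happens when strong stimuli push even weakly learnt components to the blend's response level, and it calls for testing about tenfold below the weakest training concentration.

2. Does that apply here?

No. Her components are widely spread and all fall well short of the bouquet, so no ceiling is masking them.

3. How should she proceed?

She should use her existing data, reporting proportions, Cochran's Q and McNemar comparisons with the bouquet at 0.05/12.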